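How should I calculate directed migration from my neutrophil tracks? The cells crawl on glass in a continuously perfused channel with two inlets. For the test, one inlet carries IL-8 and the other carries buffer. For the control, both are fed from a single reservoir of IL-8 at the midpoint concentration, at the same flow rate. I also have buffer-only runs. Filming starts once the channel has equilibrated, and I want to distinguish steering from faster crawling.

The standard approach is to subtract the uniform control's directional velocity from the test's, and its weakness is that any gradient hidden in the control makes you subtract real chemotaxis too. That is a concern in collagen droplets, where the gel may adsorb attractant and leave less free inside than outside despite equal additions.

Your cells sit on glass, and one reservoir continuously supplies the whole control channel. There is no gel compartment to hold a different free concentration, so go ahead and subtract.

Define x across the channel, increasing toward the side that receives IL-8 in the test. For every run, calculate v = mean(Δx)/Δt and speed s = mean(step length)/Δt. Steering is v(test) − v(uniform IL-8), which also removes any sideways bias that the device imposes on moving cells in both conditions. Faster crawling is s(uniform IL-8) − s(buffer).

Form these differences within each donor, then calculate confidence intervals across donors. Keep the analysis window and frame interval the same throughout, because responses change with time and apparent speed depends on how often you sample.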